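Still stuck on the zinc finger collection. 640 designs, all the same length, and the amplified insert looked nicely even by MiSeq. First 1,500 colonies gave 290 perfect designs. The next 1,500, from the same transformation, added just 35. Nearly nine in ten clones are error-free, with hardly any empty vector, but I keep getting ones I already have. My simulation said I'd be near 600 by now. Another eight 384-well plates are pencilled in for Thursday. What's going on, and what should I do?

Cancel Thursday's picking. Your plates behave as though they contain only about 350 designs, so another 3,000 colonies might add just a couple of dozen. The insert was even, so the loss happened during or after cloning. Ligation, transformation and plating can severely skew even equal-length inserts, which makes a simulation from insert frequencies a best case.

My first suspect is a transformation bottleneck: a few hundred founders multiplied into thousands of sibling colonies. That fits especially well if you recovered for long, grew the cells in liquid or replated a stock. Look at your imperfect clones, since the same error recurring in the same design points to siblings. The fix is a fresh assembly, electroporated and plated after no more than an hour's recovery, aiming for over 20,000 independent transformants.

If you plated promptly, unequal insertion or selection against particular designs is more likely. Compare the 315 missing designs with those recovered, looking for internal cloning enzyme sites, incompatible overhangs or a shared subpool. Those need another enzyme, corrected ends or Gibson assembly. Zinc fingers can also be toxic through leaky expression, so if the losses group by binding specificity, use a tightly repressed, low-copy vector at 30°C. There may be no pattern, since ordinary sequences can drop out too.

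Before picking again, scrape 10,000 or more colonies from the new transformation and MiSeq the inserts with minimal PCR, saving sister plates for picking. Different dropouts suggest a bottleneck, while the same ones suggest insertion bias or selection. Rerun your simulation on those frequencies, counting undetected designs as zeros and allowing for imperfect clones. If it's even, four plates should bring you near 600, but pick in batches and stop when a new design costs more than remaking it. If the forecast flattens early, reorder just the missing designs as a pool, which also eliminates picks of those you have.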